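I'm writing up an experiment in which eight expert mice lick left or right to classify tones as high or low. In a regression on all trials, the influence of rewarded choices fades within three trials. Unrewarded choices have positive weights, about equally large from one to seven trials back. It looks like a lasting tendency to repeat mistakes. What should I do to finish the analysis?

Your error weights barely decay, which suggests bouts of disengaged, one-sided licking. Pooling those can disguise switching as repetition. Check whether repetition also grows over consecutive errors. Then base the paper on a GLM-HMM, a hidden-state choice model with tone and bias inputs, choosing one to four states on held-out sessions. Take trials with posterior above 0.8 for steep, accurate states as engaged, and refit engaged and disengaged trials separately with their original lags. Believe any switching only if it exceeds what this procedure yields from simulated state-switching mice without history effects.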